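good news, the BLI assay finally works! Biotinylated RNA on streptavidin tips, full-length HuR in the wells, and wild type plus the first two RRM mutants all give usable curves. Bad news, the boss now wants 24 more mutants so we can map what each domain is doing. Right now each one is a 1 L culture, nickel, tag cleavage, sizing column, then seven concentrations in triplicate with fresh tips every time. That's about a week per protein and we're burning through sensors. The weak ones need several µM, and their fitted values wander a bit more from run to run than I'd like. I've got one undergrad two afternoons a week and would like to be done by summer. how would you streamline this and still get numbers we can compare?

I'd purify small batches in parallel, leave the tag on, reuse sensors, and save the full treatment for the six or so mutants that carry the story.

1. Validate the shortcut on wild type and your two existing mutants. If the fold changes agree within about twofold, carry on. If not, try restoring the sizing step first. GST would have to come off because it dimerizes.
2. Grow eight mutants plus wild type per batch in 50 to 100 mL autoinduction cultures. Use nickel spin columns or beads, wash with 1 M NaCl to remove RNA, and desalt into assay buffer. Check a gel, an A260/280 (near 0.6) and ideally a thermal melt.
3. Test regeneration with 30 second pulses of 1 to 2 M NaCl, or 0.05% SDS if salt fails. Accept as many cycles as keep the baseline steady and the wild-type response within 10%. If neither works, run increasing concentrations on one tip without stripping.
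4. Screen in duplicate at four concentrations, such as 20 nM, 100 nM, 500 nM and 2.5 µM. Keep RNA loading low and constant, with wild type and a buffer reference on every plate, and report fold change against that wild type.
5. For weak mutants, subtract RNA-free tips at matching concentrations and include 0.05% Tween 20 and 0.1% RNase-free BSA. Their wandering probably reflects incomplete saturation, background sticking or HuR self-association. Spin samples first, fit steady-state responses, and report a limit when curves don't approach saturation.
6. Take the key mutants through sizing and seven concentrations, using two independent preps. Include any surprising RRM3 mutants, since that domain also mediates dimerization. Disabling an RRM might also make HuR bind as larger multimers, which BLI curves can hide, so run these finalists beside wild type in a gel shift. Size any slower complex by gel filtration at three protein concentrations spanning its binding transition. If it outgrows wild type's, report an apparent Kd with the sizes, since a fold change gives a domain's contribution only when stoichiometries match.

Order the mutants as sequence-verified plasmids now. Your undergrad can purify from frozen pellets one afternoon and run BLI the other, while you handle cultures. Allow two weeks for the pilot, six for three batches and four for follow-up. If sensors still dominate the cost, move the screen to fluorescence polarization in 384-well plates and keep BLI for the finalists.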